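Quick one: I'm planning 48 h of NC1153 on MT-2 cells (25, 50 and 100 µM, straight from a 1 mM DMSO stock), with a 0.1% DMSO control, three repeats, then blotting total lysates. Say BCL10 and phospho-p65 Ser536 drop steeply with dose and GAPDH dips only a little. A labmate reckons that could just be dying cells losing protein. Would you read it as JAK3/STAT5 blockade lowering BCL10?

Your labmate's worry is reasonable, and the dilution gives a strong reason for the cells to be dying. From a 1 mM stock, 25, 50 and 100 µM mean 2.5%, 5% and 10% DMSO, against 0.1% in your control. Over 48 hours, 2.5% can disturb growth and signalling, and 5–10% is likely to kill many of the cells. The solvent rises in step with the drug, so it could produce the whole dose response, in all three repeats.

A small GAPDH dip argues against uniform protein loss, but GAPDH is abundant and long-lived. Stressed or dying cells can lose phosphorylation and signalling proteins well before it changes much, especially on a blot loaded by equal protein.

Make a 100 mM stock if solubility allows, and match every well at 0.1% DMSO. Otherwise, use the most concentrated stock you can and match the solvent throughout. Measure viability, and check phospho-STAT5 and BCL10 at earlier times, before death sets in.

So no, as planned I wouldn't attribute the drop to JAK3/STAT5 blockade, because DMSO alone could explain it.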